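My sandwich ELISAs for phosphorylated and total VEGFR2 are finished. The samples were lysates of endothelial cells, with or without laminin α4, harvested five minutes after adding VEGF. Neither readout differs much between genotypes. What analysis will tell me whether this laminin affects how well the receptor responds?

Most people would divide one ELISA by the other and stop. However, that denominator includes intracellular VEGFR2, and matrix loss can alter how much receptor faces the medium while totals stay constant, masking changed activation.

Alongside your next stimulation, biotinylate intact, untreated cultures with a membrane-impermeable reagent. Quench, lyse, pull down with streptavidin, and blot VEGFR2 against a stable surface loading control. Within each experiment, set wild type to one. With totals equal, divide phospho/total by the surface value to estimate activation per accessible receptor. Show both ratios and the surface measurement.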